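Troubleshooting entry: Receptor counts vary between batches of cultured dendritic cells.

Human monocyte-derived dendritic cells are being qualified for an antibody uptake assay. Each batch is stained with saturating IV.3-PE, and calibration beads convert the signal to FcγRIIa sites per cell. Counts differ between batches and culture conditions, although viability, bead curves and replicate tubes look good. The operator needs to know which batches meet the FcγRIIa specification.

Possible cause: These cells can carry FcγRIIb in amounts that depend on culture conditions. Saturating IV.3 binds it too, so the reading approximates IIa + f × IIb, where f is the fraction of FcγRIIb bound. A change in either receptor can therefore move the count.

Remedy: Make FcγRIIb blocking part of every FcγRIIa tube for every batch, because a single validation cannot cover changing expression. Chill washed cells in azide-containing buffer and apply a validated Fc block. Give them about 15 minutes with unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL. With 2B6 still present, stain with saturating IV.3-PE for about 20 minutes, then wash cold. Calibrate against beads stained at the same concentration, subtract the converted fluorescence-minus-one value, and judge batches on the blocked binding-site counts. Diluting IV.3 instead would sacrifice saturation.

Verification: Findings differ among laboratories, so measure the effect in your own cultures with and without 2B6. Use fresh blood as a control, expecting B cells to lose nearly all staining and monocytes to keep theirs. Raise the 2B6 concentration if B cells remain positive.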